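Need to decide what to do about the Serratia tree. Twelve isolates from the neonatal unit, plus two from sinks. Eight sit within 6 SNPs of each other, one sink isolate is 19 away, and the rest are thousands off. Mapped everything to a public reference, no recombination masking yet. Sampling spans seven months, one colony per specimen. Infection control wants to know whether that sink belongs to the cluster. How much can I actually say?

You can say the sink is plausibly linked. I'd tell infection control: "One sink isolate is closely related to the cluster of eight. Treat that sink as a possible reservoir, although transmission and its direction are unproven."

Nineteen SNPs doesn't exclude it, because drains can hold diverse populations for years and you sampled one colony. Restrict its use now.

Next, remap those nine isolates to a good assembly from the cluster and mask recombination with Gubbins. If the differences bunch together, one event could explain most of the gap. If they're scattered, older shared ancestry is likelier.

Reswab before disinfection and sequence five to ten colonies. Finding one within the patient cluster would strengthen the link considerably, while finding none wouldn't clear the sink.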